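A yeast engineer would naturally expect that anchoring several enzymes together on fat droplets would yield more product than anchoring one. Yet the combination can do worse than the best single enzyme, probably because the droplets have only so much surface.

Rapid test strips hold a similar surprise. When the same antibody both labels and captures a target, adding more label can fade the line, probably by occupying the sites needed for capture. In each case, one user seems to take what another needs.

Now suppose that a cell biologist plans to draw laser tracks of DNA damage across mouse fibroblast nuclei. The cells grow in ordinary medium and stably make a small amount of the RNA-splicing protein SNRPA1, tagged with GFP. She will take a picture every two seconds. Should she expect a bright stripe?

The protein is her limited commodity, like the droplet surface, and splicing gets to it first, like the labelling antibody. She may see almost nothing, and wrongly decide that it cannot bind damage.

In human U2OS cells, low expression gives little or no stripe, probably because few molecules are free to move. For fibroblasts this remains a suspicion. She should compare vehicle with an hour of 50 μM DRB, which inhibits transcription, and separately with 100 nM spliceostatin A, which inhibits splicing. She should also try two- to fourfold higher expression. If availability is the limit, all three should bring out a stripe.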